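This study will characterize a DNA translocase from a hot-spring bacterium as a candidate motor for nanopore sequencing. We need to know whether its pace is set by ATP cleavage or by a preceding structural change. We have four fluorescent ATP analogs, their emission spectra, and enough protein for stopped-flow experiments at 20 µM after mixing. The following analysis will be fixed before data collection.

The main decision is which analog leaves its diphosphate on the enzyme. Spectra cannot settle this. After fast binding, the slow amplitude is approximately fD × ΔFD − fT × ΔFT, where f is the bound fraction, ΔF is the enhancement over free nucleotide, and D and T denote the product and initial triphosphate complexes. A low fD can reduce a real step's signal to zero.

1. We will measure binding of all four diphosphates to the translocase-DNA complex and fit kobs = kon[diphosphate] + koff. Displacement with unlabeled ADP will check the poorly determined intercept. Kd will be calculated as koff/kon.

2. We will rank candidates by fD ≈ [E]/([E] + Kd), seeking a Kd well under 20 µM. About 2 µM would give 90% retention. A high koff alone will not disqualify a candidate.

3. We will adopt the highest-ranked analog whose triphosphate is hydrolyzed and binds severalfold faster than the subsequent step. Reactions will contain 20 µM enzyme, no more than 4 µM nucleotide, and saturating DNA.

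4. A parallel mix will substitute the diphosphate. Agreement in final fluorescence will support both reactions ending in the same complex.

5. Quench-flow will supply the cleavage rate, and a biosensor will supply the phosphate release rate. If both follow the slow fluorescence phase, both hypotheses will remain open, because cleavage cannot outrun a step it must wait for.

6. The deciding experiment will use ATPγS with the adopted fluorophore, shown to undergo negligible hydrolysis over the recording. A retained slow phase will support a structural change before cleavage, provided its rate saturates with enzyme concentration and it also appears with a single-isomer preparation.

Should no candidate give high retention, we will fit a scheme with explicit product dissociation and will not infer a missing step from a missing phase. Differences among labels may also reflect what each senses, so all rates will be attributed to the analog used.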